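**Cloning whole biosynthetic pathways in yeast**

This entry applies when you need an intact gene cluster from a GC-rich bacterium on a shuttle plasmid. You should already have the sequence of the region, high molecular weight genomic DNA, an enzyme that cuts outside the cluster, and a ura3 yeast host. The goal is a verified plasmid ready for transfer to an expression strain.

1. Include the outermost genes' entire upstream regions, because a truncated activator promoter can silence the pathway.
2. Amplify about 1 kb at each boundary, inside the restriction fragment. Conventional 50 bp hooks are cheaper and can work, but sometimes deliver no clones.
3. **Place the arms outside the counter-selection cassette.** Assemble left arm, pADH1, short linker, URA3 and right arm in a backbone with no other cassette, preserving genomic orientation. The promoter-to-gene interval accepts only about 130 bp, so the arms cannot go there.
4. Linearize at a unique site in the linker. End joining will then rebuild working URA3, whereas capture deletes it. Without this counter-selection, empty plasmids predominate.
5. Transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested DNA. Select for the backbone marker with 1 mg/ml 5-fluoroorotic acid (5-FOA), which kills URA3-expressing cells.
6. Verify both ends and the middle by PCR, then restriction-map the plasmids, since survival does not prove capture. If empties abound, test the uncut vector for 5-FOA sensitivity.

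Record your yields, because experience is too sparse to predict them.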